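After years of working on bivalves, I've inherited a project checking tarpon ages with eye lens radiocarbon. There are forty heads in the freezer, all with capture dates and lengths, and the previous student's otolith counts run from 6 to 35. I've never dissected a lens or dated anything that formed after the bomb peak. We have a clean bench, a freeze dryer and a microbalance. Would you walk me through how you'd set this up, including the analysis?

I'd pilot six fish spanning the ages, practising on market fish first. Partly thaw each eye, slit the cornea, lift out the lens and peel it with fine forceps in ultrapure water. Freeze dry, aiming for a consistent core of about 1 mg (confirm the lab's minimum). Use baked glassware, skip preservatives and keep the second eye frozen. Submit as protein for combustion, requesting Δ14C and δ13C.

Plot Δ14C against capture year minus count, over a regional reference decline. Mean residual divided by slope estimates ageing bias, with low values suggesting overcounting or a reference that sits too high. Check for a trend with age too. Individual dates are uncertain by several years, and your oldest could match either side of the peak.

Include several known-age juveniles, because lens carbon is dietary and estuarine food can shift it off marine curves. Even a tight coral curve from near a river can lie above local fish, so measure the offset with those juvenile lenses before changing any counts.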